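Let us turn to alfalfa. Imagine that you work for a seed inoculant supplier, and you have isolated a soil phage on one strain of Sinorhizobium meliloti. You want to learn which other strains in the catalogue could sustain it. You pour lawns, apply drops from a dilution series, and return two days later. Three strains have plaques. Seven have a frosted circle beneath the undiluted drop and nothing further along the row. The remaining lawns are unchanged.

Take those seven strains into liquid culture and measure whether the phage increases before you classify them. Use exponentially growing cells, add roughly one particle for every ten bacteria, and take a starting sample. Shake at about 28 °C for a day and sample again. Remove the bacteria and plate both samples on the strain you used for isolation, because you know plaques can form there.

Now take the base-ten logarithm of final over starting titre. You want a rise larger than your titration error and any change in a flask without cells, seen in duplicate on two occasions. Grow each strain alone too, in case it releases a phage of its own.

Why go to this trouble? Making a plaque is a race against a maturing lawn. A phage can lose that race and still multiply in broth, sometimes a thousandfold. Yet bacteriocins in your lysate could leave an identical frosted circle with no multiplication whatever. Your eyes cannot separate these cases, and we know too little to predict how your seven will divide.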